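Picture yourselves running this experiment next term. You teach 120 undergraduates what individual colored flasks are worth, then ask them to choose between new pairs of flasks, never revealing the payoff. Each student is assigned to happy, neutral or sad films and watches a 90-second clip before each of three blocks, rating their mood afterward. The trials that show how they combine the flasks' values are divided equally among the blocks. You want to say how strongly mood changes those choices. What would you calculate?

Most of you would check that every clip moved the ratings and then average all the trials. But in adults doing this task without feedback, the clips keep shifting reported mood while their effect on choices shrinks with each block. Your ratings will look reassuring to the end, and your average will mix a real early effect with weaker later ones. Expect it to fall short of the initial effect by roughly a third to a half, though we are surer of the decline than of its speed.

So let the effect change in your model. Write down the codes: happy is 1, neutral is 0 and sad is −1. Number the blocks 0, 1 and 2. Now fit a mixed-effects logistic regression of choice on group, block and their interaction, with a random intercept for each student. Because you started counting at zero, the group coefficient estimates the first-block effect. The interaction tells you how much it changes per block.

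For the flasks, lead with that group coefficient, plot the choice differences for all three blocks, and use the interaction to say how well the effect lasts.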